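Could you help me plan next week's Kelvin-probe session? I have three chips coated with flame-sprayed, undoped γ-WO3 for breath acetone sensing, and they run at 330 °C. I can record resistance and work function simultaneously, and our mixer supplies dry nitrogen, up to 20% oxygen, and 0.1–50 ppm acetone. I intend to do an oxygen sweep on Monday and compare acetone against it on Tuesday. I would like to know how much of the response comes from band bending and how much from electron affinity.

Base your interpretation on the acetone sweep's own slope, and treat Monday's sweep as a test that your chips may fail. With your material, changing oxygen can produce a non-monotonic relation between resistance and work function, however dry the gas. Oxygen may be sticking as molecules and changing surface dipoles. That mechanism is unconfirmed and the evidence is narrow, so check all three chips.

1. Start with an SnO2 film. It should show classical band bending, which tells you the setup works.

2. Take each chip from 0 to 20% oxygen and back in several steps, letting both signals settle. Draw R and φ against concentration on separate axes.

3. Accept an oxygen reference only if both go up with oxygen, come back down, and make ln R linear in φ. Otherwise, show the points unfitted. Do not rescue a convenient stretch, because your choice of points would decide the size and sign of the inferred affinity change.

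4. Hold oxygen constant in dry air, record the baseline R_air, and step acetone from 0.1 to 50 ppm. Include several levels below 1 ppm.

5. Fit those data alone to ln(R/R_air) = Δφ/(mkT). Your kT is 52 meV, so m is the work function shift per resistance decade divided by 120 meV.

6. Read a straight line with m around one as consistent with depletion-controlled transport, remembering that a proportional dipole effect would be hidden in it. If m is far lower, or φ stalls while R keeps dropping, check the probe's noise floor. Seek spectroscopy before crediting affinity or subsurface states.

7. Compute Δχ = Δφ − m_ref·kT·ln(R/R_air) as a single value only if you have an independently validated m_ref and an unchanged bulk. Failing that, quote a range over plausible slopes. Every 0.1 of error in m_ref moves the answer by about 12 meV per decade.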